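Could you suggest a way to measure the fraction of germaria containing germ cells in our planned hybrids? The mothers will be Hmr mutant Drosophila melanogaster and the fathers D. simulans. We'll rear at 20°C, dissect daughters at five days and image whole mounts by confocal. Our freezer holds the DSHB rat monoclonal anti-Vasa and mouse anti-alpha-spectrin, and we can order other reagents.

Start from the fact that your marker will exist in two variants. A probe that grips one small patch of a molecule can overlook a variant altogether, making the total too low. On blots, for instance, one oxidized form of the enzyme PTEN seems to vanish, probably because the antibody's site is masked.

Here each parent supplies a Vasa variant, and cells containing only the overlooked one would inflate your estimate of germ cell loss.

Your monoclonal has just that weakness: it binds melanogaster Vasa and misses simulans Vasa. For unknown reasons, only simulans Vasa is detectable in these hybrids from the germarium through stage 3, although the evidence comes from one cross. Order a polyclonal and confirm that it stains germaria of each parental species. Fixation for 30 minutes in 3.7% formaldehyde and a 1:500 dilution make a reasonable starting point. Allow for weak hybrid signal, confirm empty germaria with your spectrin antibody, and report occupied germaria over all those scored.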